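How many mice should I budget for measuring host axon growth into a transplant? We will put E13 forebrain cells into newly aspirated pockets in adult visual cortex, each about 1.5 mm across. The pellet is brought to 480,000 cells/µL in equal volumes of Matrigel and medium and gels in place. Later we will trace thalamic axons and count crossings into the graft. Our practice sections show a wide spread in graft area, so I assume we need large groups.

Your equal-volume carrier stands out, because cells that dense in a walled pocket usually need only 20% Matrigel. Extra matrix can bring variable graft sizes and gaps at the very border your axons must cross. Before sizing the cohort, try one part Matrigel plus four of medium, mixed cold and left 10-30 minutes in the pocket. It generally sets despite probably being below firm-gel guidance. Experience elsewhere is mixed, so run 1:3 and 1:5 alongside; the latter may trade size for vessels. Check contact and area at two weeks, then estimate crossing variability using your chosen mix.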